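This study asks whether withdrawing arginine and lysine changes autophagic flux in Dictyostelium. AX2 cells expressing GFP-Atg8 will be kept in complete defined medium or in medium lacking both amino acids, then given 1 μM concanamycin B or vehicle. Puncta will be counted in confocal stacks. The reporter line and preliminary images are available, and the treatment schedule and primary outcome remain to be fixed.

Fix the exposure with a pilot that includes an atg1 knockout carrying the same reporter, taking the minimum from accumulation in AX2 and the maximum from the onset of a drug response in the knockout. Choosing the strongest AX2 signal would risk counting drug-induced aggregates or other labelled membranes as flux.

**Pilot.** Both strains will receive drug or vehicle in both media for 30, 60, 90 and 120 minutes. We will score about 200 cells per group and time across three independent experiments. Viability will be followed, especially in the deprived knockout. Parallel cells, loaded overnight with FITC-dextran and TRITC-dextran, will reveal neutralization as yellow compartments.

**Limits.** With λ denoting mean puncta per cell, we will calculate Δ = λ(drug) − λ(vehicle) for every strain, medium and time. The lower limit requires impaired lysosomes and a reproducibly positive AX2 Δ. The upper limit is reached when knockout Δ departs from zero, counts saturate or cells deteriorate, whichever comes first. Baseline spots in the knockout do not disqualify a time.

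**Decision.** One exposure within the limits for both media will be adopted, even if accumulation is submaximal. It will be tested directly, since neither interpolation nor success in complete medium establishes that it works during deprivation. The confidence interval for knockout Δ must exclude effects that could change the comparison. If no exposure passes, we will change the dose or inhibitor.

**Outcome.** Media will be compared by log2[λ(drug)/λ(vehicle)] per experiment, with zero meaning no detectable flux. Both means and Δ will accompany it, because a raised baseline shrinks the ratio.

**Confirmation and scope.** We will repeat the comparison with an EDTA-free protease inhibitor cocktail at 2.5 times its recommended concentration, separately calibrated. Estimates will be relative, as inhibition may be incomplete. The design assumes that the knockout lacks autophagy, and it cannot detect genuine autophagy induced by the drug.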